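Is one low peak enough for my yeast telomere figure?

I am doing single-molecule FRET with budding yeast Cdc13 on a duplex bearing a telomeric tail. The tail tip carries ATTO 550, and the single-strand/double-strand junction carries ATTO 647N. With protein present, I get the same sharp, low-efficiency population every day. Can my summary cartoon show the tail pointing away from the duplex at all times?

Best answer: Not yet. Your peak shows that the tip usually stays far from one dye, but it could still loop toward another patch of duplex. Shifting the acceptor four or five base pairs puts it almost on the other side of the helix, which can turn faint blips into large jumps. With the tip label unchanged, compare acceptors at the junction and around four and eight base pairs in. Use matched conditions and inspect individual traces. The precedent is just one other telomeric system, so let that comparison decide your cartoon.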